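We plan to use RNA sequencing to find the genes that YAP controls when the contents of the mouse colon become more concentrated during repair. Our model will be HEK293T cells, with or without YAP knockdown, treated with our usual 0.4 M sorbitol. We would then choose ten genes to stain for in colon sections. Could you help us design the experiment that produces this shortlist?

Change the dose before making libraries, because it determines which response your shortlist describes. Early in regeneration after dextran sulfate sodium injury, mouse colon contents gain the osmotic equivalent of about 0.1 M sorbitol. That concentration lowers YAP phosphorylation through the kinase OXSR1 within 20 minutes in HeLa cells, and it increases target gene expression in HEK293T cells. Your 0.4 M raises inhibitory YAP phosphorylation in HEK293T cells, so you can't treat it as an amplified version of the colon's stimulus.

Labs get differing results here, so run a pilot. Give cultures of equal density and serum level 0, 0.1, 0.2 or 0.4 M for 20 minutes, and blot phospho-S127 against total YAP. Measure CTGF and CYR61 transcripts too, since YAP can reach the nucleus at high doses despite being more phosphorylated.

Osmolality is unproven as YAP's trigger in the colon, so the resulting genes will be candidates. Sequence control and knockdown cells at 0 and 0.1 M, and shortlist the genes whose response depends on YAP.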